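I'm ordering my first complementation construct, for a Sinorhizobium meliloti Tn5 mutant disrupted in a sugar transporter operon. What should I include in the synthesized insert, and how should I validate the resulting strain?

I'd include the native promoter, the disrupted gene and every gene downstream of it in the operon, because Tn5 insertions are usually polar. If the insertion is near the start, simply use the whole operon. Take about 300 to 500 bp upstream of the operon's first start codon, keep the native ribosome binding sites and gene overlaps, and finish with a terminator and unique flanking cloning sites. Don't codon optimize or add tags, and confirm the insertion junction and your parent strain's sequence before ordering.

For a later insertion, join the operon promoter to the genes you need, keeping about 30 bp ahead of the first one for its ribosome binding site. Above roughly 5 kb, high-fidelity PCR from genomic DNA is often cheaper, and it avoids synthesis trouble with GC-rich sequence.

Use a mobilizable broad-host-range vector, since the supplier's standard E. coli plasmid won't replicate in Sinorhizobium. pBBR1MCS-5 is convenient because it uses gentamicin, whereas Tn5 already confers neomycin and kanamycin resistance. A lower-copy RK2 vector is better if the membrane proteins prove toxic, and chromosomal integration is better for plant experiments without selection. Transfer it by triparental mating with a helper such as pRK600. For an Rm1021 derivative, select on LB with 500 µg/mL streptomycin, 200 µg/mL neomycin and about 50 µg/mL gentamicin.

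Sequence the whole plasmid, then check three purified transconjugants by PCR for both the plasmid and the original Tn5 junction. Compare their growth with that of the wild type and mutant, each carrying empty vector, in minimal medium with biotin and about 10 mM of your sugar as sole carbon source. Wash the inocula, follow growth at 30 °C for three to four days, and include succinate as a control that should support every strain.

Success means near wild-type growth on the sugar while the empty vector mutant stays defective. If rescue fails, transduce the insertion into a clean parent with phage ΦM12 to check for a second mutation.

Rescue with this construct implicates the supplied genes as a group. If you later test the disrupted gene alone, check the rescued clones by RT-qPCR of a downstream gene and vector-to-chromosome junction PCR before crediting it. Even a replicating plasmid may recombine into the locus and restore downstream expression while Tn5 stays in place.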